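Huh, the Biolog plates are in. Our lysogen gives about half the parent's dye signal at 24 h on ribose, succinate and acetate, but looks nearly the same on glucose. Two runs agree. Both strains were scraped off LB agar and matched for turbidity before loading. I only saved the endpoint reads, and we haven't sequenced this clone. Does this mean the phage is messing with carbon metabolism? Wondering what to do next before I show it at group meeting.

Possibly, but you can't yet separate a carbon metabolism effect from a general fitness cost or prophage induction. Glucose may saturate the dye well before 24 h, hiding a defect that still shows on slower substrates. My first bet is that the lysogen grows or respires less well generally. It could also be losing cells to spontaneous induction, which can vary with carbon source. The other candidates are an unrelated mutation in this clone, or a real effect of a phage gene or the insertion site.

I'd next run the parent, this clone and three independently isolated lysogens in minimal medium with each of the four substrates at about 0.2%. Pregrow in minimal glucose, wash, start at OD600 0.02 and read every 15 minutes for 48 h, since acetate is slow. Use qPCR to compare the ratio of a phage gene to a chromosomal gene in the exponential starter and each final whole culture.

If all the lysogens are also slower on glucose, that suggests a general cost. If they all struggle only on the other three, you have a good case for a substrate-specific phage effect. That is more likely metabolic if the defects don't track rises in phage copies, whereas falling OD with a large rise points to induction. If only this clone is affected, sequence it alongside the parent. Should the OD fall, also titre the supernatants for phage. Save the kinetic reads from any Biolog repeat, too.

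It's fine to show now as "one lysogen gives lower 24 h dye signal on three substrates in two runs". Plot both runs with the negative control wells subtracted, and present the independent lysogens as your next step.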